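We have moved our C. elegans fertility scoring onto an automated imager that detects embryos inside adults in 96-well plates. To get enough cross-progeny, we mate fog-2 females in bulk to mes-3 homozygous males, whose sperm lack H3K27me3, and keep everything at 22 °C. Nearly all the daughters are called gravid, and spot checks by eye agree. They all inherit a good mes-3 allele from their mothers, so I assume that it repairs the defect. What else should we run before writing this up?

Hold off on that explanation, because your cross may be unable to reveal the defect. Sterility has been described as needing mothers that are both mes-3/+ and fem-2(ts). With such mothers, expect roughly three quarters of heterozygous daughters to be sterile despite their good allele.

Add a positive control to your plates. Keep mes-3(bn35)/hT2-GFP; fem-2(b245ts) at 15 °C, move L4s to 24 °C, and collect their GFP-positive daughters, checking that they cannot self. Mate these to GFP-negative males raised at 15 °C from the same stock, and separately to the males' GFP-positive brothers. Keep matings and progeny at 15 °C. Image the adults, compare fathers within each offspring genotype, and do this three times independently.

Once mutant fathers give high sterility and control fathers give little, test fog-2 in mes-3/+ mothers, and separately test rearing at 22 °C. Give all mothers the same temperature history. These checks matter because the background requirement was reported without comparative data. For now, you can say only that daughters of fog-2 mothers were fertile at 22 °C.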